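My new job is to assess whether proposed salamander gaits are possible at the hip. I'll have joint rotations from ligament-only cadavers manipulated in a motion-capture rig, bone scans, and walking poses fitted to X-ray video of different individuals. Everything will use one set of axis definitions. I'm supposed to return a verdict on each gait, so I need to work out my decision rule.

My instinct is to call anything outside the cadaver range impossible. Yet that rule would fail the ordinary walk of at least one fire salamander, whose hip extension reads about 20° past the pooled cadaver limit. I can't tell whether that reflects the animal or the measurement.

Could I just allow for individual variation? Not safely. A single stiff hip can produce most of the spread, and without it the spread can be smaller than the excess. I'll pool several, screen for residual muscle and sparse sampling, and compare endpoints as well as total swing.

What I most need is a second person. Before anyone increases torque or relaxes a limit, they should independently repeat the pelvic registration and any video alignment on existing scans, for both the questionable pose and its closest cadaver neighbour. If the gap closes to within repeat error, neither is faulted. Otherwise I'll try whole-stride poses from live animals as a comparison.

I'll report gaps of around 20° as unconfirmed, and save “impossible” for bone overlap, dislocation or much bigger gaps.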